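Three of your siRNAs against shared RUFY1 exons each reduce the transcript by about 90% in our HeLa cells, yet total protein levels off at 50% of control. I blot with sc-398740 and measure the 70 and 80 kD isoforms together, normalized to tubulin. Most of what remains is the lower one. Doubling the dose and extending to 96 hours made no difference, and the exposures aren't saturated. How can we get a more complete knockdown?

Your knockdown is probably already nearly complete. In HeLa, sc-398740 gives a non-specific 70 kD band at the short isoform's size. It survives knockdown, so including it creates a plateau.

1. Requantify only the 80 kD band against tubulin, keeping the lower band out of both measurement and background boxes. If it falls by 80 to 90%, return to your original dose. Report it as long-isoform RUFY1, the main form in HeLa.
2. A little short isoform could lie beneath the lower band. For total RUFY1, reblot with an antibody validated for both isoforms, checking that both bands fall in knockdown or knockout lysate.
3. Only if the 80 kD band persists, consider long-lived protein. Retransfect at 72 hours and harvest on day 6 or 7, or use CRISPR against a shared exon.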